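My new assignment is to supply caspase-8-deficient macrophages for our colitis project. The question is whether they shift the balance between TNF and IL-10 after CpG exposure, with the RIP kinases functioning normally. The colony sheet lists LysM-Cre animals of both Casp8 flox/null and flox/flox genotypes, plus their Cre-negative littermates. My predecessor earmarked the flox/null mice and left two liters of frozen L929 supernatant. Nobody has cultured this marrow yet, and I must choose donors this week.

The earmarked mice look efficient, but being one excision from total loss could backfire. Young progenitors need caspase-8, so I might kill the deleting cells and grow only escapers. Flox/flox cells may lose it late enough to cope.

I will therefore take the flox/flox LysM-Cre mice and their Cre-negative flox/flox littermates. The undefined supernatant can stay frozen. I need 100 ng/mL recombinant M-CSF in DMEM with 10% fetal calf serum, 2 mM glutamine, 1 mM pyruvate and antibiotics. I won't add protective necrostatin-1 throughout, since it would hide much of the cytokine difference.

On day 6, I will move 1.75 million cells into each well of six-well plates. On day 7, they get 5 µg/mL CpG, with TNF, IL-10 and LDH sampled after 3, 6 and 12 hours.

The timing argument is only a hypothesis, and this recipe may not succeed in every lab. Before trusting any ELISA, I will compare yields and markers in a trial batch and confirm loss by PCR and western blot.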